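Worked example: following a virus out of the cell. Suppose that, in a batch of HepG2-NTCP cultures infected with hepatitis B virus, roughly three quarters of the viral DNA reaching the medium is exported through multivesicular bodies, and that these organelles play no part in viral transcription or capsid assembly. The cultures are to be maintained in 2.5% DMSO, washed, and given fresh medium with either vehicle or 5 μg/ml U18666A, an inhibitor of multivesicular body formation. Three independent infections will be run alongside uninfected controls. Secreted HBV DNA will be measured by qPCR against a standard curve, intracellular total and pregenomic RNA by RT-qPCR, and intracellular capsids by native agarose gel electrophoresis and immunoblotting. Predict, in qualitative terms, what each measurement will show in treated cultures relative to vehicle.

HBV RNA is transcribed in the nucleus, and pregenomic RNA is packaged and reverse transcribed in cytoplasmic capsids. Multivesicular bodies act afterwards, so inhibiting them should reduce export while leaving production intact.

Could U18666A lower secretion simply by making the cells sick? A dose of 5 μg/ml is roughly 12 μM, within the range ordinarily used to disturb endosomal trafficking in living hepatoma cells. Toxicity severe enough to mimic a large export block should also lower viral RNA or capsids per culture, and both are being measured. There is little reason to expect it to drive this result.

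Secreted HBV DNA will therefore fall substantially. A complete block would leave roughly a quarter of the vehicle level, released by other routes, and a partial block would leave more. Total and pregenomic RNA will be essentially unchanged. Intracellular capsids will persist at similar levels, or rise modestly as unexported particles accumulate. Uninfected controls will give only background. Together, these measurements will describe cells that still make viral components but release fewer of them.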